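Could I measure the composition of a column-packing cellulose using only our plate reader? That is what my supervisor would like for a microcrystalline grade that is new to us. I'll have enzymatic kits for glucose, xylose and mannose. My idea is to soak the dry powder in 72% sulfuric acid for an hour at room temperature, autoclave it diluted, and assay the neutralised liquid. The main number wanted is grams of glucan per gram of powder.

The kits can only see sugar that reaches the liquid. A perfect standard curve won't tell me whether cellulose is still sitting in the tube, and expressing the three sugars as shares of their total would hide that too. One hour is enough for Avicel PH-101, but it leaves some Emcocel HD90 undissolved, so glucan reads low. That is known for just one batch, and a data sheet can't tell me which way ours will go. I need to inspect the tubes and account for the mass.

I'll set up three tubes of our powder and three of Avicel, each with about 5 mg, dried and accurately weighed. I'll wet each thoroughly with 50 µL of 72% acid and mix now and then during the hour at room temperature. Then I'll carefully add 1.45 mL of water, autoclave for an hour at 121 °C, and spin them down. I must look for pellets before neutralising and plating any supernatant.

After allowing for dilutions, I'll multiply the glucose and mannose masses by 0.90 and the xylose mass by 0.88. The total should nearly equal the powder weighed. Several per cent of scatter is ordinary. A real deficit could also come from moisture, lignin, extractives or degraded sugar, which I'll have to rule out.

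Should our powder resist, I'll repeat with ball-milled material swollen for four hours at room temperature. The two changes go together, as their individual effects aren't known. They give considerably more glucose from Emcocel but still leave roughly 6–7% of its mass unexplained. I'll use all three kits again, since a drop in xylose or mannose would reveal degradation.

Pellet-free tubes and recovery indistinguishable from Avicel's mean I keep the hour. Failing that, I'll switch to milling plus four hours if glucose climbs and the others don't fall, and tell my supervisor how much mass is still missing.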